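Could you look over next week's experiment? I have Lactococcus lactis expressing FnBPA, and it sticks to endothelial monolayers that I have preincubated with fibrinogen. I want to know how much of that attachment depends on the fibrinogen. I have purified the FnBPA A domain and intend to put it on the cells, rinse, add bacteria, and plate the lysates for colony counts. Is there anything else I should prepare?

Prepare ClfA N2N3 as your principal competitor, since it binds the same end of fibrinogen's gamma chain. FnBPA can associate with itself, so its cell-bound domain might replace the sites it covers with new footholds for your lactococci. Colony counts could then miss fibrinogen's contribution, even if you add no zinc.

Compare buffer with equimolar ClfA, FnBPA and a related nonbinding domain. Image parallel wells for total bacteria and the fraction clumped. Specific inhibition by ClfA supports a shared ligand, even if FnBPA merely produces clusters. Bridging is only a hypothesis, so check whether immobilised A domain captures your strain but not empty-vector lactococci.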